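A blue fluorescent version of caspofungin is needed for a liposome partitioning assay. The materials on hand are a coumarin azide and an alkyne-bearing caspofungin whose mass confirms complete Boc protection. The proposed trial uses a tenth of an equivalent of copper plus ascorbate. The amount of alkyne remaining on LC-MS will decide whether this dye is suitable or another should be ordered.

Rejecting the dye because alkyne remains could blame the wrong component. Leftover alkyne reflects the supply of working catalyst as well as the azide's reactivity.

Suppose a fraction f of the peptide molecules each immobilizes one copper. The equivalents left for catalysis are 0.1 − f, which reaches zero when just one molecule in ten holds metal. Complete Boc protection cannot guarantee a small f, because caspofungin's many amide and hydroxyl groups are untouched. Hence the trial should supply copper already bound to a ligand that keeps it active.

Premix copper(I) iodide and 2,2′-bipyridine, provisionally 0.2 equivalents each. Add this and 0.4 equivalents of sodium ascorbate to 8 mM alkyne and 16 mM azide in DMF under argon. Allow two hours at ambient temperature, then look for the summed mass in a coumarin-absorbing peak. Use 60°C for a sluggish reaction.

This model has thin support, and experience elsewhere is mixed. Test its prediction that adding your peptide will slow the ligand-free coupling of the coumarin to a simple alkyne.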